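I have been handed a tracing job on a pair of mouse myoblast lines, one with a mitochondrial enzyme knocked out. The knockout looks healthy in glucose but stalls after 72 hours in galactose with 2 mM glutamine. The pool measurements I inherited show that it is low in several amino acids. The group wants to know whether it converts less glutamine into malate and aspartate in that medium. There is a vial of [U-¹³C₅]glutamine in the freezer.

My first thought is whether this tracer will reach the products. In galactose cultures, glutamine is a poor choice for comparing serine synthesis because little of its label reaches 3-phosphoglycerate. For that question I would spike labeled glucose into the existing medium and extract after 10–30 minutes.

My targets, though, are malate and aspartate. Glutamine feeds them readily through glutamate and the TCA cycle, with no need to pass through 3-phosphoglycerate. The vial in the freezer is the right tracer, and I will use it in the ordinary way.

I will establish the phenotype with matched cell numbers, then give both lines galactose medium containing 2 mM labeled glutamine. Dialyzed serum throughout will limit unlabeled glutamine, and identical handling will keep the medium change comparable. I will quench triplicates at several times over a few hours.

After natural-abundance correction, I will confirm similar M+5 glutamine labeling, then compare M+5 glutamate and M+4 malate and aspartate as fractions of their pools. I also need pool sizes, because a smaller pool can label faster without greater synthesis.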